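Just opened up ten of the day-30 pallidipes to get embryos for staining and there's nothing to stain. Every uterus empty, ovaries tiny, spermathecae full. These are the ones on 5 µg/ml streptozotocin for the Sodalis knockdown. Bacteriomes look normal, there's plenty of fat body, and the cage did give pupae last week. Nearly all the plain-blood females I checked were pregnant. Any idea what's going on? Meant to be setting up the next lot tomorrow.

My best bet is that the streptozotocin has damaged the ovaries directly. In morsitans, 2.5 µg/ml or more can shrivel them and stop breeding after the first larva, even with Wigglesworthia intact, and last week's pupae would fit that first cycle. Full spermathecae and good fat body argue against mating or feeding trouble, and females simply between pregnancies would have a large egg waiting.

The other candidate is Wigglesworthia depletion, since bacteriomes can look normal with few bacteria inside. Run Wigglesworthia qPCR on bacteriomes from five or six females per group, normalised to a host gene, and DAPI stain their ovaries. Normal titres with degenerating follicles point to toxicity. Low titres, especially with aborted larvae under the cage, implicate the symbiont, in which case reduce the dose and try yeast extract supplementation.

Tomorrow, I'd drop to 0.5 µg/ml in every feed, which in morsitans preserves fertility and still gives Sodalis-free offspring. Pallidipes may differ, so run plain blood, 0.25 and 1 µg/ml alongside. Make the drug up fresh, as it degrades quickly in blood. Dissect a few around day 20 for early warning, and choose the lowest dose that gives second-cycle pupae and enough knockdown in the offspring.

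Keep last week's pupae, as they may be your knockdowns. Move the remaining females to plain blood, though I wouldn't count on recovery. For embryos, try days 10 to 12, just after first ovulation, which may also be your fallback if only a higher dose works.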